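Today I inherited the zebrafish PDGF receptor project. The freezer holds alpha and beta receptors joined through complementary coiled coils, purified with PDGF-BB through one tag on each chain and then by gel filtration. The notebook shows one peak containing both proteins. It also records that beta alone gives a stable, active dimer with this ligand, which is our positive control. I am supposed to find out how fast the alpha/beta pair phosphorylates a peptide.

That positive control worries me. If beta pairs so well with itself, beta/beta could be sitting in my peak at nearly the same size. Coils and two tags don't guarantee its removal, and a half-and-half mixture would still show both proteins.

So I need composition first. I'll measure the beta:alpha molar ratio, R, in the assay pool by quantitative mass spectrometry. If only beta/beta and alpha/beta are present, the heterodimer fraction is f = 2/(R + 1). This ligand can pair alpha with itself too, so I must check that depleting beta leaves no alpha behind. Otherwise, that formula won't hold.

Next I'll assay beta/beta under identical conditions and calculate k_hetero = [k_observed − (1 − f) × k_homo]/f, with all rates per dimer, carrying through the error in f. That assumes the species work independently. A mutation that breaks only the homodimer would test my answer. Replacing EGFR's dimerization arm does that for EGFR/HER2, but these receptors would need their own mutation.

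Until then, I'll label every rate as belonging to the preparation, with the homodimer share unknown.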